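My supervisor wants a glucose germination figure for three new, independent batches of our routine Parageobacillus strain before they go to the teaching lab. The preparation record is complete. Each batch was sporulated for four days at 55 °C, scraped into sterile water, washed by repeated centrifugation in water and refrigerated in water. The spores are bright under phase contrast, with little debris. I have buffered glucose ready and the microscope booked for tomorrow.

Most people would start with a standard heat activation, and that is right for these batches. Heating becomes a problem when Geobacillus or Parageobacillus spores have already been purified with ethanol. Either treatment activates them, but ethanol and then heat can leave sugar germination at 5% or lower. My record shows only water from harvest to storage, so that cause is absent. Water-washed spores need activation, and I will heat them as usual.

First, the growth conditions are suitable. Four days at 55 °C is what I want. I would have worried about a harvest after only a day or two, or an incubator five degrees off, since either can eliminate the response.

Second, I'll hold an aliquot of each batch at 100 °C for 30 minutes and cool it on ice. That will be its only activation. An unheated aliquot will show me the baseline. This is our established strain under routine conditions, so I don't need the full comparison of treatments that I would run on a new isolate.

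Third, I'll incubate the aliquots at 55 °C in buffer with and without 100 mM glucose. The tubes without sugar will tell me whether any darkening really depends on glucose.

Fourth, I'll score 100–150 spores per sample at the start and at four hours, recording both grey and dark spores as germinated. For a germinated fraction p among n spores, the counting standard error is √[p(1−p)/n]. I'll list the batches separately so that their variation is visible, and mark values under about 5% as below quantification. A finer time course can wait until I know they respond.

Last, if a batch stays bright, I'll spread some on rich agar before writing it off, since spores that ignore buffered sugar can still be viable. Otherwise I'll hand over the figures and label the tubes with how they were washed.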